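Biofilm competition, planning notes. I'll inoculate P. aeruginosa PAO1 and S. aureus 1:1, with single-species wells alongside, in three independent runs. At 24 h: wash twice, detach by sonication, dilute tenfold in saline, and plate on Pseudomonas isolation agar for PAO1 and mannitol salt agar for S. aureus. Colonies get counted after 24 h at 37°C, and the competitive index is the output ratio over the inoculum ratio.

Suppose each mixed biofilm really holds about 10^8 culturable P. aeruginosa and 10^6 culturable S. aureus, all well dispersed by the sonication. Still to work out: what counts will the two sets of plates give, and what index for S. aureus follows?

If this experiment gave a wrong index despite good single-species controls, the cause would have to be something that happens only when the two species are plated together. One candidate is growth of the partner on the selective agar, which matters most on mannitol salt agar because PAO1 is in hundredfold excess. Breakthrough by just 1% of PAO1 would double the apparent S. aureus count. However, 7.5% salt strongly suppresses PAO1 over 24 h, and it would not give the yellow, mannitol-fermenting colonies typical of S. aureus. Plating the PAO1-only wells on that agar confirms this. In the other direction, Irgasan inhibits S. aureus, and even complete breakthrough would add only 1% to the PAO1 count.

A less visible possibility is that exposure to PAO1 leaves S. aureus slow-growing or inhibited on the plate, which the single-species wells could not show. Yet the biofilm is washed, and the countable plates use a roughly thousandfold dilution, so little inhibitor is carried over. The accompanying 10^4 or so PAO1 cells cannot grow appreciably on the salt. Some small-colony variants may appear late, and a second look at 48 h would catch them, but they would have to make up most of the population to shift the result by an order of magnitude. Nothing given suggests that.

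The plates should therefore return about 10^8 CFU of P. aeruginosa and 10^6 CFU of S. aureus per biofilm. If each biofilm is recovered in 1 mL and 100 µL is plated, that means about 100 colonies at the 10^-5 dilution on Pseudomonas isolation agar and about 100 at 10^-3 on mannitol salt agar. With a 1:1 inoculum, the competitive index for S. aureus is about 0.01, or −2 on a log10 scale.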